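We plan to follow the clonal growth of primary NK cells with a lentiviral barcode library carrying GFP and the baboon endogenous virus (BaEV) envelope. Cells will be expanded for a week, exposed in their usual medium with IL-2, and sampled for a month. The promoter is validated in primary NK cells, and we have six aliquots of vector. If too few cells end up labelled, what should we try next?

A silent promoter would be most people's first suspect, but yours is known to work in these cells. I would look at the fact that delivery takes place in a liquid chosen for growth. Whenever a suspended particle must engage a surface, the physical properties of the fluid can affect its success, possibly by changing how long contact lasts. Supplying more particles leaves each with the same poor chance.

Your particles are the vector, and your fluid is medium of about 0.8 centipoise (cP), which happens to be well below the best viscosity for this job. You could spend all six aliquots for a modest gain and still miss many clones. Thickening to about 3 cP raises BaEV reporter transduction of NK cells roughly five- to eightfold, with no detectable loss of viability or expansion, although the evidence comes from few donors. The gain appears to need an envelope whose receptors the cells express, which you have.

Make a 3% stock of roughly 56 kDa methylcellulose in basal medium, and calibrate dilutions in a capillary viscometer at 37°C. Combine 100,000 cells, vector and 100 U/mL IL-2 in 200 µL, with enough stock to bring the whole mixture to 3 cP. Going thicker reduces the benefit. Leave out commercial enhancers, which do less alone and add nothing on top. Wash with warm medium after 24 hours, and count viable GFP-positive cells around day nine, beside unthickened wells from the same donor.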